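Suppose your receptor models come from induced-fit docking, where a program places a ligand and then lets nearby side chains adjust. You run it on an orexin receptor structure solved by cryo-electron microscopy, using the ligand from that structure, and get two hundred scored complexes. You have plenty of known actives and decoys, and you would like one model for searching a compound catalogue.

Would you pick whichever best matches the experimental pose? Remember that you delete that ligand before screening. A backward pose can leave an excellent pocket, and a perfect pose can leave one that mainly welcomes close relatives.

So take about 25 good scorers, fingerprint their interactions, and cluster them. Audition every cluster's best member, even if it stands alone, alongside the experimental structure. Keep whichever ranks actives ahead of decoys best across the families you want. The evidence comes from only a few crystallized GPCRs, so confirm your choice with actives you set aside.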